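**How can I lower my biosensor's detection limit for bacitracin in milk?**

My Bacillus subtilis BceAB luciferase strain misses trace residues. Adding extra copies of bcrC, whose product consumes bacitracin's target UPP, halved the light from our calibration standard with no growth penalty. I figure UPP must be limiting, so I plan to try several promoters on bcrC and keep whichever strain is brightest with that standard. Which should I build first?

Rank strains by their half-maximal dose, EC50, and require the improvement to be specific to bacitracin. Brightness at one concentration can mislead you: surplus BcrC can halve output across unrelated inducers, with normal growth and no change in sensitivity.

Build the bcrC deletion first. Letting UPP pile up should allow less drug to form enough complex.

For each candidate, read luminescence per OD at roughly half an hour over a wide, noninhibitory dilution series with blanks. Look at the raw ceilings, convert each strain's range to 0–100, and fit y = 100/(1 + (EC50/dose)^h), where h sets steepness. Compare pooled and strain-specific EC50 fits using the extra sum-of-squares F test. Curves for mersacidin, and for nisin through PsdAB, should stay put. The gain should vanish on complementation and survive moving bceAB to an independent promoter.

Determine the detection limit separately, since it may improve much less than EC50. Other groups have had uneven results with target manipulation, so verify the benefit in your own spiked milk.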